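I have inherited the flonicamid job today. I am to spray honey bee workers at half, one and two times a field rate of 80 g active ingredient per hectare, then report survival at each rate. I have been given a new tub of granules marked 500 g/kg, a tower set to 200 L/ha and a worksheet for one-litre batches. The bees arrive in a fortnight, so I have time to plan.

First I must get the tub assayed. I will submit three representative portions for validated liquid chromatography against a certified standard, check recovery and agreement, and repeat any odd result.

The worksheet trusts the label, yet real content can be tens of percent out in either direction. All three rates would share that error, so the survival data would look perfectly orderly. There is too little evidence to predict which packs are affected.

I will weigh grams of product equal to 1000 × rate (g/ha) × volume (L) ÷ [deposit (L/ha) × measured content (g/kg)]. The worksheet gives 0.80 g for the field rate. If the content were 625 g/kg, I would need only 0.64 g.

On spraying day I will sample every stirred solution at loading and promptly weigh sprayed discs before, midway and afterwards. If the analyst is busy, I will freeze the samples beside spiked stability controls. My report will use measured g/L times measured L/ha, and will state whether the middle treatment really reached 80 g/ha.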